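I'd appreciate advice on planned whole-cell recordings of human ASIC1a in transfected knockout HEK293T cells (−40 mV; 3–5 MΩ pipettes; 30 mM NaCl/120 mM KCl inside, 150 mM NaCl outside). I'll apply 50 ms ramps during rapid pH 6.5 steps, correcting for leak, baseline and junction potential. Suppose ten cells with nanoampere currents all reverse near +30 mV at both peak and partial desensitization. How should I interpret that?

That would indicate a moderately sodium-selective channel, with a Na⁺/K⁺ permeability ratio of about 7 to 8 and no detectable change in selectivity as it desensitizes.

At room temperature, your sodium equilibrium potential is about +41 mV, so reversal at +30 mV implies some potassium permeability. The Goldman–Hodgkin–Katz equation gives 150/(30 + 120 × PK/PNa) = exp(30/25.4), or about 3.26. PK/PNa is then about 0.13, a reasonable value for ASIC1a.

With nanoampere currents, I would consider whether sodium entry has raised the internal concentration and pulled the reversal down. For a purely sodium-selective channel to reverse at +30 mV, internal sodium would have to climb from 30 to about 46 mM. As a rough estimate, 2 nA flowing for 50 ms carries 1 femtomole, adding only 0.5 to 1 mM to a cell of 1 to 2 pL by the time of the peak. Longer flow can add more, but appreciable accumulation would make the later ramp reverse more negatively than the first, and would vary with current size between cells. Your matching values across both times and ten cells show that it isn't materially affecting the measurement. Series resistance error is also minimal near reversal, where little current flows.

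The decline in current therefore reflects fewer channels being open, with those still conducting retaining the same selectivity.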